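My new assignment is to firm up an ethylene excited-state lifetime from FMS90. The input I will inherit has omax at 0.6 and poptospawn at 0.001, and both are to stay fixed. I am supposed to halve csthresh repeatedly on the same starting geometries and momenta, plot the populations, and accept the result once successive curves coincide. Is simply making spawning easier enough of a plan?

Loosening would mislead me if I were pushing omax upward, since that relaxes the redundancy test while tightening the parent-overlap test. That is how 0.9 slows transfer in the two-dimensional butatriene cation model.

Here, though, omax stays at 0.6, and poptospawn is already low enough. I am changing only the coupling threshold, which has no opposing role. Lowering it lets weaker coupling trigger spawning, and that is the proper way to converge. I will halve csthresh as planned until the populations stop changing, then fit the lifetime from that run.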